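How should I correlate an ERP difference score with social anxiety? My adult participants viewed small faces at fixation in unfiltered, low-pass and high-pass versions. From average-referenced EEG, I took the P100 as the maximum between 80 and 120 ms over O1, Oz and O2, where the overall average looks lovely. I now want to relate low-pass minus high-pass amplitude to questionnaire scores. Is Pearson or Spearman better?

**Best answer:** Your small, central high-pass faces may produce a negative deflection at all three electrodes, which the overall average can mask. Neither coefficient would then describe a P100 difference. Remeasure every condition at PO7 and PO8. Evidence for the reversal is mixed, so plot the conditions individually at all five sites and confirm positive peaks wherever you measure. Presume neither the size nor the timing of the high-pass peak, as labs disagree on both. Use one window containing every peak, starting with 60 to 140 ms and going later if necessary. Then rebuild your scores.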